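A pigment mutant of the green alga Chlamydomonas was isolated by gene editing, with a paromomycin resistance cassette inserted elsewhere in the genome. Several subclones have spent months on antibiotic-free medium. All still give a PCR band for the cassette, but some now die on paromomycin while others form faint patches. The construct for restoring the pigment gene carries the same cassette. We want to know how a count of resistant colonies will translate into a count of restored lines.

Counting every resistant colony as a new transformant could greatly overstate success, while rejecting every PCR-positive subclone could discard usable recipients. Both errors become clear from how colonies arise.

Suppose N viable cells are plated. Let t be the probability of acquiring and expressing a fresh cassette, and b the probability of surviving without one. When both are small, the expected count is approximately N(t + b). A matched no-DNA plate gives Nb, and the share of new transformants is t/(t + b).

Resistance requires expression, so the presence of old DNA does not determine b. With complete, stable silencing, b can approach zero and the share approaches one. With partial silencing, b can easily exceed t, because transformation is rare. Even faint growth therefore matters.

The argument also requires that the silent copy not shut down every incoming one. Fresh nptII still works in fully silenced Phytophthora sojae, but that evidence is narrow, and the alga needs its own validation:

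1. Passage verified subclones without drug, then test them on the usual selective dose beside wild-type and resistant cells. Reject any that grow.
2. Require undetectable marker transcript by RT-PCR, with a housekeeping gene and resistant cells as controls.
3. Measure b with a full-scale mock transformation. Require good recovery without drug and no colonies with it.
4. Transform at the same selective dose, repeating the mock. Protect the construct with synonymous guide-site changes if the editing machinery could persist. Colonies appearing only with DNA indicate that t exceeds zero.
5. Isolate single clones, genotype them and compare pigment gene transcript with wild type under conditions of normal expression.

If a fraction e is correct and a fraction x of those expresses the gene, obtaining L lines takes about L/(e × x) colonies. Estimate both fractions from a first batch. Change markers if background persists or if the cassette itself replaced the target gene.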